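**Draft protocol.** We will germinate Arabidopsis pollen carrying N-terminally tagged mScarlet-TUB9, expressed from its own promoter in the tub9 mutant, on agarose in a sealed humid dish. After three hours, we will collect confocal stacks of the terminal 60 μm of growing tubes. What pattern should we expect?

**Comments.** Drying is the common fear during long incubations, but the sealed humid dish covers that.

Using a tagged subunit does raise a question, since a polymer shows up only where its label outshines the surrounding cytoplasm. In Arabidopsis grains, tagged tubulins can remain diffuse despite real arrays, for unproven reasons, which is why work on grains favours a tagged MAP4 microtubule-binding domain. Your stacks, however, contain only tubes, where this fusion labels filaments. Keep it. Experience varies among labs, so confirm the pattern in your first images.

1. Germinate and mount as drafted.
2. Select tubes that are still elongating.
3. Expect long bundles in the shank, short microtubules behind the tip and an almost empty apex.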